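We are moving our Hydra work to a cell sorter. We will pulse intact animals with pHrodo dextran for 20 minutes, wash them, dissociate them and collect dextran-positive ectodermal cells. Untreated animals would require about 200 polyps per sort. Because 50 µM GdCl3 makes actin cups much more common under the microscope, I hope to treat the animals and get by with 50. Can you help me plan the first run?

A dextran gate detects cargo that cells have retained, and cup counts do not measure that. Cups can accumulate because they stall or fail to close. In intact Hydra, this gadolinium dose raises cups markedly without detectably raising filled macropinosomes after 20 minutes, so 50 polyps would probably supply a quarter of your cells. Keep all 200. The evidence is limited and comes from imaging, so compare dextran-positive cells per animal in treated and untreated groups across at least three independent preparations. Scale down only if that yield rises.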